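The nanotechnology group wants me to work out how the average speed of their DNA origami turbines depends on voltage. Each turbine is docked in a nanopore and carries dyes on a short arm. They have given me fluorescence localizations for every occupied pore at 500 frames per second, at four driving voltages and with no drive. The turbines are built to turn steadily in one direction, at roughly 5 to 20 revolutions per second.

With short arms and limited photons, many working turbines will look like fuzzy spots. Keeping only rings could select slow ones, and counting angle in fuzzy spots loses turns through false center crossings. I need directional spectra to identify the turbines and to time them.

After removing doubles and tracking jumps, I will compute each two-sided power spectrum of x + iy. With F forward and R backward, the score is sum(F − R)/sum(F + R), from 5% of the typical rate to 250 Hz. For turbines that pause, a robust piecewise angle fit will locate the longest stretch above one-third of maximum speed. A Gaussian fitted to F − R there gives the speed at its center.

My opening thresholds are 0.15 overall, 0.2 while turning and 80% of the difference area under the Gaussian. I will tighten them until almost no undriven turbines pass, then average by voltage.

I do not know whether rings run slower in this design. I will check that both estimators agree on clean rings, then compare spectral speeds between rings and fuzzy rotors.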